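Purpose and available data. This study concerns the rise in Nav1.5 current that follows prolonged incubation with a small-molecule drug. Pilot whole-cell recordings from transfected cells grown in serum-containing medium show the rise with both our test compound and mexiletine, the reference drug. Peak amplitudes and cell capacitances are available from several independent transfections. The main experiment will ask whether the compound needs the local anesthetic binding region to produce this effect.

Construct selection. Y1767A has priority because it abolishes chronic enhancement by mexiletine. F1760A, the standard choice for acute block, leaves that enhancement present, so a response in F1760A cannot exclude the region. It will be our second mutant. Our compound may make different contacts, and larger molecules can reach both residues. Before cloning, we will compare side-chain orientations across structures, inspect local model quality, and consider fenestrations and the neutral drug form.

Measurements. All transfections will supply vehicle, compound and mexiletine dishes, incubated for 24 hours and then washed. Free concentration will be calculated as total concentration multiplied by unbound fraction. We will use about 15 mM bath sodium and confirm complete availability near −140 mV.

Statistics. The endpoint is each construct's treated-to-vehicle ratio of peak current density. Mutants will be compared with wild type through the construct-by-treatment interaction, with cells nested within transfections and sample size based on pilot variance.

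Interpretation. Enhancement lost in Y1767A but retained in wild type will count as indirect evidence for binding, with folding and gating changes remaining possible explanations.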